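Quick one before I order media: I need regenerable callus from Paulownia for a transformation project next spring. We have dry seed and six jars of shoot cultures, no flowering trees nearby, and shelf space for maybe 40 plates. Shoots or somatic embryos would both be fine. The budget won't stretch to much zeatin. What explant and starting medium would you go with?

I'd use young leaves from your shoot cultures, cut with the petiole attached, on MS with 3% sucrose, 4 mg/L BA, 0.2 mg/L NAA and 7 g/L agar at pH 5.8. Paulownia generally makes shoots readily from a little compact callus at the petiole cut, and your jars are already sterile. You won't need zeatin. Somatic embryos are a less dependable route, and 2,4-D tends to give callus that regenerates poorly.

Clones differ, so start with 24 plates: BA at 2 or 4 mg/L, or thidiazuron at 1 mg/L, each with 0.2 mg/L NAA. Give each medium four plates of leaves and four of 5 to 10 mm internodes, with five explants per plate. Take the upper expanded leaves from shoots about four weeks old, trim off the outer half of the blade and press the petiole cut into the agar. Replant the tips and nodes as you go, and leave two jars untouched as insurance.

Keep the plates at 25°C, dim for the first week and then under a 16 hour day, and transfer every three weeks. Expect callus in two to three weeks and buds in four to six. Keep the firm, green, nodular tissue, and choose your medium by the proportion of explants giving shoots. Elongate these on 0.2 to 0.5 mg/L BA, then root on half strength MS with 0.5 mg/L IBA. Thidiazuron can help a reluctant clone, but withdraw it after three or four weeks because it stunts shoots. If they turn glassy, lower the cytokinin and use vented lids.

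If the clone won't respond, sterilise some seed and try hypocotyls from two to three week old seedlings, accepting that each is a different genotype.

For spring, bulk up shoots and inoculate freshly cut explants, since callus often loses its ability to regenerate with age. Once you have a working medium, use the spare 16 plates to find the lowest dose of your selection agent that stops regeneration.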